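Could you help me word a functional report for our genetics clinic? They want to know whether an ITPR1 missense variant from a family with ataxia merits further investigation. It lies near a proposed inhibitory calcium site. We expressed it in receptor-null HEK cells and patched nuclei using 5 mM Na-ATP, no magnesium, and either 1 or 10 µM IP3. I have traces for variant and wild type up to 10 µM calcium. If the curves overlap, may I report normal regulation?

Overlap would not justify that conclusion. Your solution saturates the receptor with free ATP, which can completely obscure a loss of Ca2+ inhibition. Both IP3 doses share that blind spot. Here is what I would do before writing.

First, patch both genotypes again with Na-ATP reduced to 100 µM, near its roughly 150 µM EC50. Keep magnesium out and IP3 at 1 µM.

Second, add 30, 100 and 300 µM Ca2+, since your present ceiling may still be near the peak once ATP is lowered. Spend most patches where wild type turns off, going higher if necessary. Use a chelator, and recalculate and measure free Ca2+ whenever ATP changes.

Third, extend your 5 mM series to match. If the variant activates normally but resists inhibition, repeat that comparison at 10 µM IP3 and check that it is silent without IP3.

Finally, look for spontaneous or slowly decaying puffs in cells with equal receptor expression.

Give the clinic the findings at each ATP level. The precedent involves only one site in homotetramers, and heterozygous carriers can form mixed channels, so these recordings alone cannot settle clinical significance.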